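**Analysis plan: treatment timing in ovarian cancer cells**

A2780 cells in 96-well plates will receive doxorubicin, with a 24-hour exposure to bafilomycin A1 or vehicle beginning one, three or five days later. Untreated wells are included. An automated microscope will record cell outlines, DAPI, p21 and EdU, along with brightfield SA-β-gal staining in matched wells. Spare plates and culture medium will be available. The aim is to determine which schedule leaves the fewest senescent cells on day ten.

SA-β-gal images record the activity of a lysosomal enzyme, and that signal can remain almost absent a week after bafilomycin is withdrawn from cells that otherwise appear senescent. Every schedule here ends within that window. A classifier requiring the stain could report false clearance, so SA-β-gal will play no part in classification.

1. **Sampling.** We will fix plates before each pulse, at washout and on day ten, always after 24 hours of EdU labeling. Whole wells will be imaged to obtain cell counts.
2. **Segmentation.** We will inspect outlines to ensure that the software rejects clumps, retains giant cells and assigns multiple nuclei to the correct cell.
3. **Primary outcome.** A cell will qualify if it is EdU-negative and its area and p21 intensity both exceed the 95th percentiles of untreated cells. Each schedule will be compared with its matched vehicle control.
4. **DNA content.** Background-corrected, integrated DAPI intensity will be scaled so that the untreated G1 peak equals 2C. The same 2C, 4C, 8C and 16C boundaries will apply throughout. The polyploid fraction will be cells above 4C divided by all intact single cells. This is a supporting proxy because it misses arrest at 2C or 4C.
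5. **Reporting.** Both outcomes will be given as fractions and as cells per well. Slower diploid regrowth can raise a fraction without adding any arrested cells.
6. **Corroboration.** We will measure secreted IL-8 and VEGF per cell. A viability dye in spare wells will track death, which can also accompany raised IL-8.
7. **Validation.** The primary score should broadly match SA-β-gal in doxorubicin-only wells. A fall confined to SA-β-gal after bafilomycin will be flagged as suspected interference.

Evidence for the interference comes largely from one colon cancer line at one dose, and the recovery time is unknown. We will validate the classifier before unblinding and monitor spare plates for regrowth before describing any arrest as permanent.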